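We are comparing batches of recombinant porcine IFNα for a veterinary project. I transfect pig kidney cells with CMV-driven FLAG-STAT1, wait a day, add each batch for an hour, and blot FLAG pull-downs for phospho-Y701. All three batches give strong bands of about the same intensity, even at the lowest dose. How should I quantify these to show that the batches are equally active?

First establish how much of each band your interferon caused. Transiently overexpressed STAT1 can acquire Y701 phosphorylation without receptor signaling, which could make a weak batch resemble a good one. The pull-down retains that background because the FLAG protein itself carries it.

The most useful change is to drop the plasmid. Run a dilution series of each batch on untransfected cells, include a buffer-only well, and blot endogenous STAT1. Calculate phospho-Y701 over total STAT1 for every lane, divide by the buffer-only ratio, and compare the dose curves.

If you must keep FLAG, pilot several plasmid amounts in parental and IFNAR1-knockout cells, with and without IFNα, alongside empty-vector and untransfected wells. Look for an amount that leaves knockouts faint and gives clear parental induction. A resting band that grows with STAT1 dose and survives the knockout points to overexpression, and DNA-induced type I interferon cannot account for it.

Some systems show no such background, and reducing expression is an unproven fix, so let the pilot decide for your pig cells.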